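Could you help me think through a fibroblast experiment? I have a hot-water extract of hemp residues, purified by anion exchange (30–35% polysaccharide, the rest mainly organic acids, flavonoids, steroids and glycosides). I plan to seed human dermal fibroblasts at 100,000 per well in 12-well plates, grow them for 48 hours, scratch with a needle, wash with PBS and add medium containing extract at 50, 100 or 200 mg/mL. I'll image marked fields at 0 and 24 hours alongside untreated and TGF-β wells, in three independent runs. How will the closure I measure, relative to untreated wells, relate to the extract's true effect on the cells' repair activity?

Scratch closure reflects migration and proliferation, provided the cells are in a medium they can tolerate. Your doses put that in doubt, because 50–200 mg/mL is a 5–20% solution of extract.

About two thirds of the material is mainly small molecules, giving roughly 35–135 g/L. Assuming an average molecular weight near 300, that adds very roughly 100–450 mOsm/kg to a medium of about 300, and more if the acids are present as salts. Free acids could also overwhelm the buffer, and flavonoids would probably be far above the tens to hundreds of micromolar that cells usually tolerate. Fibroblasts under these conditions are likely to shrink, stop moving and, at the higher doses, detach. Neither the untreated nor the TGF-β wells share this stress, and three runs will simply reproduce it.

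First check whether the intended unit was µg/mL. Then run a 24-hour viability series from about 10 to 1,000 µg/mL, measure the pH and osmolality of the supplemented medium, and use only doses that leave these close to control values.

As planned, treated wells will most likely close less than untreated wells, with little closure or even a widening gap at the top doses. That result would mainly measure osmotic and chemical injury, and it would hide any repair-promoting activity the extract has at tolerable concentrations.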